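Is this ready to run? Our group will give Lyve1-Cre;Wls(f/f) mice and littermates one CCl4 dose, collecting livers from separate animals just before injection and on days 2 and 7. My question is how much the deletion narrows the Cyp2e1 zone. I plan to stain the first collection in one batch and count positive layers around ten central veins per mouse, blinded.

Pairing a marker with a challenge makes me check whether presence is being used to predict performance. That tends to overpromise, because later requirements can fail while the marker remains. Your mutants are a case in point: they retain some Cyp2e1, yet can show no detectable injury after a single dose. Other zonation mutants have reduced or unchanged injury, so band width cannot substitute for measuring damage. A repair study would need CCl4 first, induced deletion afterwards, and confirmation of equal injury.

Your question, though, concerns the stained zone itself, in livers removed before any CCl4 is given. The remaining mutants may well be protected, but nothing that happens to them can alter your sections. Go ahead as planned, average the layer counts within each mouse, and compare the genotypes.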